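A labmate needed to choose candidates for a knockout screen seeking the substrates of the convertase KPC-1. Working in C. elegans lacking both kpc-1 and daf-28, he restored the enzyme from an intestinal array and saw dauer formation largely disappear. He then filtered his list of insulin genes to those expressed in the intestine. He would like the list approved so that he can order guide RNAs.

He should put the neuronal insulins back before ordering. In this assay, intestinal convertase can rescue as well as neuronal convertase even when the substrates appear to be neuronal, possibly through secretion. His filter could therefore discard the real targets.

This rests on little evidence, and other labs see rescue restricted to particular neurons for other phenotypes. He should check by comparing neuronal, intestinal and muscle lines with non-transgenic siblings, then locate the normal requirement by tissue-specific removal. Candidates from either tissue stay until he tests whether deleting them prevents rescue.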